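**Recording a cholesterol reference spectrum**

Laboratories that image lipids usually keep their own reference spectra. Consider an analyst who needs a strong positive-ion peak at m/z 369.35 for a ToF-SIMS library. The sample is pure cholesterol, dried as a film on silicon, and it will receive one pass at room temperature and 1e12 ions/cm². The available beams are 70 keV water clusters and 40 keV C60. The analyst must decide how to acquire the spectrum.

The usual first choice is the gentler water beam, and here it is correct. Gentleness needs a second look when the task is single-pass, positive-mode imaging of dried brain. In that setting, soft Ar/CO2 clusters give fewer cholesterol counts than 40 keV C60, either can nearly miss grey matter, and water's lead over C60 must be confirmed on spare tissue. This sample is a pure film. It has no tissue matrix or weak grey-matter region, and on such films water gives the higher yield as well as less fragmentation.

The analyst therefore proceeds with water. Cluster size equals the beam energy divided by the product of the target energy per mass and the constituent mass. The positive-mode target is 0.20 eV/u, so the size is 70,000 / (0.20 × 18), or approximately 20,000 molecules. The spectrum is acquired from a fresh area, and the yield is recorded as counts / (dose × area). The library entry should state the beam, cluster size, dose and polarity. No tissue comparison is needed.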